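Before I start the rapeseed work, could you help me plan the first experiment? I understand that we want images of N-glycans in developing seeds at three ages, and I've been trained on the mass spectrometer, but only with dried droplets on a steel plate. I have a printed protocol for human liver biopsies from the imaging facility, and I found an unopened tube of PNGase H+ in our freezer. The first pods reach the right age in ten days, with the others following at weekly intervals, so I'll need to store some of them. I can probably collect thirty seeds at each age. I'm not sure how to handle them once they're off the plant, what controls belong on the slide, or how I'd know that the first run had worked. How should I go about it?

I'd fix each age at harvest, embed in paraffin and image all three together. Unfixed frozen plant sections can give few or no glycans. The best preparation can vary between tissues and labs, so use the next ten days to check this one in a pilot on any spare seeds, and book histology and sprayer training now.

Your liver protocol is a good base if it is for paraffin sections, but replace the PNGase F step. Your PNGase H+ releases the plant core α1,3-fucosylated glycans that F misses, and needs acidic conditions, usually pH 2.5 to 3.5. Test the tube first on boiled horseradish peroxidase using your steel plate, looking for m/z 1211.4.

For each harvest:

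- Sample at least three plants, fixing twenty seeds and freezing ten at −80 °C.
- Nick the seed coats, vacuum infiltrate with 4% formaldehyde and fix overnight at 4 °C. Keep timings identical between ages.
- Hold in 70% ethanol at 4 °C, then embed together. Processing also removes much of the interfering oil.

For the slide:

- Mount 7 µm sections of all ages on polylysine-coated ITO and bake for an hour at 60 °C.
- Dewax, rehydrate, steam for 30 minutes in citraconic buffer at pH 3 and dry in a desiccator. Skip any water exchange your liver protocol has after steaming, so the tissue stays acidic for H+.
- Add boiled peroxidase spots on the glass and on a spare section. Mask another section as a no-enzyme blank.
- Spray enzyme, starting near 0.1 mg/mL, and incubate humid at 37 °C. Compare two hours with overnight in the pilot.
- Spray 7 mg/mL CHCA and image in positive mode at 50 µm, m/z 900 to 2500.

It has worked if sodium adducts such as 1211.4, 1257.4 and 1419.5 follow the anatomy and are absent from the blank. Ladders spaced by 162 that also appear in the blank are probably starch or other hexose polymers.

If both peroxidase spots fail, check enzyme pH and humidity. If only the one on tissue fails, wash more thoroughly before steaming and check that the section stays acidic. If both work but the seeds are blank, lengthen the heating step. Your frozen seeds provide a fallback, as you can dissect, digest and profile them as droplets.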